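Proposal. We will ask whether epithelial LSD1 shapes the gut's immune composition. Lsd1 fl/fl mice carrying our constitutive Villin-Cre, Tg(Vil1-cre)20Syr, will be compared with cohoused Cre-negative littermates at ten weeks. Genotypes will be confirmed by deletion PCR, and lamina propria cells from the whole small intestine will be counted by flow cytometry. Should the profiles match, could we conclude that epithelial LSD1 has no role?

Review. The inference depends on a manipulation having reached all its target cells, while the evidence shows only that it reached some. When untouched cells go on supplying a shared environment, a real effect can shrink out of sight.

Transfection invites a similar overestimate. For unknown reasons, many cells given three premixed plasmids fail to express all three, so one marker overstates how many are fully modified.

Your PCR band is similarly reassuring and incomplete. Intact crypts could keep sending normal signals to immune cells, and matching profiles would then lead you to dismiss a real role. They would show only that partial loss is tolerated.

The choice of Villin-Cre matters. Yours, the Robine line, can leave 10-40% of the epithelium LSD1-positive, and the mice appear well. Complete deletion with JAX 021504 gives poor weight gain and diarrhea. Compensation is the likely explanation, but other groups' results are mixed, and masking of immune changes is my suspicion.

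Please switch to JAX 021504 and verify it before breeding the cohort. Stain all four intestinal segments from several knockouts for LSD1, require the fraction of positive crypts to be near zero, and repeat that count at ten weeks.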